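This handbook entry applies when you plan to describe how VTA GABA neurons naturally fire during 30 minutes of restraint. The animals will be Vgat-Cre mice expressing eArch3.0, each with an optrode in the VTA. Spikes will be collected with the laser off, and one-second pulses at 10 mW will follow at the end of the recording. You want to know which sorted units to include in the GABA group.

1. Establish what the light must do. During continuous 10 mW illumination of these cells in restrained mice, eArch3.0's downstream effect falls away over a minute, while eNpHR3.0's lasts half an hour. Labs differ on this, so prolonged inhibition calls for checking firing throughout. Here the restraint data are collected without light, and identification needs only a brief drop in firing, for which eArch3.0 is suitable.

2. Separate the one-second pulses by ten seconds. The gaps supply light-off bins from the same behavioral state.

3. Subtract each unit's mean light-on rate from its mean light-off rate. This measures its response in your own preparation.

4. Shuffle the bin labels 30,000 times, recalculating the difference each time. The shuffles show how large a decrease chance alone produces.

5. Accept units whose real decrease exceeds 95% of the shuffled differences. This demonstrates responsiveness, which is all the tagging step requires.

6. Keep eArch3.0, place the accepted units in the putative GABA group, and analyze their firing during restraint as usual.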